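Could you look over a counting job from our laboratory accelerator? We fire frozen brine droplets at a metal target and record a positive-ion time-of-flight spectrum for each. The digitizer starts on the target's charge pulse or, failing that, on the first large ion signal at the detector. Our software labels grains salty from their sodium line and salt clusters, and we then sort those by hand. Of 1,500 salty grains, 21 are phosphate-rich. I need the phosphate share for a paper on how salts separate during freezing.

Use only shots started by the target pulse, provided your phosphate grains concentrate there. When Na⁺ starts the digitizer, that line and everything lighter go unrecorded. Chloride and carbonate grains still earn the salty label through their clusters, but phosphate grains lack those clusters and may never reach your hand sorting.

Read the trigger source for each shot, and find f, the target-triggered share of the 1,500. If all 21 were target-triggered, the probability of that happening by chance is f^21. If only most were, use the binomial tail.

Given a strong association, count the N target-triggered salty grains and the k phosphate grains among them. Report p = k/N with an exact binomial interval, keeping 21/1,500 as a conservative low estimate. If all 21 qualify, the share rises by 1/f, so it doubles when half the salty shots are target-triggered.

This loss is plausible but untested, so crop complete spectra just after Na⁺ and see which your software still accepts. The restriction will overcorrect if phosphate grains trip the target trigger more readily.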